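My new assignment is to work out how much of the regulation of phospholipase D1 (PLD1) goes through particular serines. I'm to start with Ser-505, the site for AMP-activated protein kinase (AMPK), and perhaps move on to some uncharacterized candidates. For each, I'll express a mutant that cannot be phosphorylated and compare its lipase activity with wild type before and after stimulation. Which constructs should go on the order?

I should use glutamine at Ser-505 and start with alanine everywhere else. S505A apparently has no basal activity, though the case for that is merely anecdotal, and an enzyme that never works can't tell me what activates it. S505Q keeps its basal activity while losing AMPK phosphorylation and stimulation by glucose deprivation.

For each new site, I'll sequence the whole alanine construct and assay it unstimulated beside wild type and empty vector, with an expression blot. I'll compare vector-subtracted activities at matched expression. If it matches wild type, I'll keep it. If independent clones are inactive despite normal expression, I'll assay glutamine alongside it. Whichever I keep must block phosphorylation before I test the stimulus.

Is glutamine sure to work? No. It works at Ser-505, but whether it preserves activity at other positions is unknown. The idea that residue 505 needs a polar side chain is just a guess, so I can't extrapolate from it. I'll order S505Q plus alanine mutants of the other candidates, and let measured basal activity decide any switch.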